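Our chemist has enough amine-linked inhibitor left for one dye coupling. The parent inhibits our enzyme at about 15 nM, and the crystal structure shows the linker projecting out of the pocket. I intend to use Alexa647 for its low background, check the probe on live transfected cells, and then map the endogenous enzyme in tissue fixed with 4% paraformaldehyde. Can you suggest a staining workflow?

I would spend that coupling on Alexa488. Although your linker points outward, the dye is roughly the inhibitor's size and helps determine binding. A sulfonated rhodamine conjugate can be a hundred times more potent than its Alexa647 counterpart, which matters more than background. That ranking has little support beyond one BACE1 scaffold, so verify it for yours.

1. Run inhibition curves for parent and conjugate on the same plate. Add wells containing only probe, since its fluorescence can distort the readout.
2. Confirm binding independently, for example by looking for slower diffusion in fluorescence correlation spectroscopy when enzyme is added.
3. Stain fixed, permeabilized cells with 100 to 300 nM probe for 15 minutes at room temperature, then titrate. Try your real sections too. Live transfected cells alone could pass a probe that fails in both.
4. Keep unfixed cells alongside. If only they stain, try labeling before fixation, remembering that the probe cannot cross intact membranes.
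5. Require the signal to disappear after preincubation with about 2 µM unlabeled inhibitor, and in a knockout or active-site mutant.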